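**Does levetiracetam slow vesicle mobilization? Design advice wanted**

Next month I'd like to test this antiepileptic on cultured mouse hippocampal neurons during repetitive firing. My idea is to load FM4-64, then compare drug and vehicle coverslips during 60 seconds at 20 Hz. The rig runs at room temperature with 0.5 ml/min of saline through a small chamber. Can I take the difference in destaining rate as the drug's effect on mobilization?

**Best answer**

Only once you know that washout isn't setting the pace. If it is, a real drug effect could look smaller than it should. With your cells and stimulus, FM4-64 destains faster when Captisol is there to scavenge released dye, and it then matches FM2-10, which comes off membranes far more readily. Nobody should take that on trust, since it comes from comparing curve shapes and different labs get different answers.

Do a drug-free pilot. Load some coverslips with 15 μM FM4-64 and others with 100 μM FM2-10, using the right filters for each. Run each dye in plain saline and in 1 mM Captisol, kept on through the wash and the whole train. Mix up the order and compare fractional loss per second.

Should FM2-10 stay quicker in Captisol, fix clearance first. Should both speed up, Captisol may be affecting release, so check with pHluorin. No differences at all means you can skip it. If FM4-64 climbs to meet a steady FM2-10 rate, put Captisol in both your drug and vehicle runs.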